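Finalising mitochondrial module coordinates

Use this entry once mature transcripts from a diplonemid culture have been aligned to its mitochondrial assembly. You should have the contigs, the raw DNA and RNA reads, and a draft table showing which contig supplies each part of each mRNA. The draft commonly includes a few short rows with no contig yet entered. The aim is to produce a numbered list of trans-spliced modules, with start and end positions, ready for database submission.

Numbering every blank row as a mini-module can overstate the module count, shorten real modules and omit editing sites. Ordinary aligners break off at the dense A-to-I and C-to-U clusters often found near junctions. Steps 1 to 3 matter most.

1. **Collect both adjoining flanks.** Take slightly more than the missing length after the upstream hit and before the downstream hit, in transcript orientation. Either or both may encode the stretch.
2. **Recode and extend without gaps.** Change G to A and T to C in genome and transcript. This makes edited and unedited bases look alike.
3. **Inspect the original letters.** Require every difference to be genomic A to cDNA G or genomic C to cDNA T, because editing has a direction.
4. **Weigh the length.** At equal base frequencies, L recoded positions agree accidentally with probability 0.5^L. Four bases do so once in sixteen tries.
5. **Examine leftover T runs.** Uridines appended at junctions can reach about 50 nucleotides and need no genomic source.
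6. **Enlarge modules that fit.** Add no new number. Log substitutions and appended uridines separately, since they arise differently, and mark bases whose origin is ambiguous.
7. **Check the reads.** Remap RNA in a reduced alphabet to recover edited reads, and inspect DNA reads to exclude variants. Seek precursors containing module body, stretch and unprocessed flank, which show physical continuity.
8. **Check the product.** Editing generally brings the protein closer to its homologues. If direct evidence of inosine is needed, use glyoxal, RNase T1 and primer extension.
9. **Widen the search last.** When both flanks fail, search every contig and raw DNA read with the same recoding. Enter "unassigned" until a source appears, because real short modules and unsampled chromosomes are both possible.

Do not copy edited positions from related species, as individual sites are seldom conserved.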